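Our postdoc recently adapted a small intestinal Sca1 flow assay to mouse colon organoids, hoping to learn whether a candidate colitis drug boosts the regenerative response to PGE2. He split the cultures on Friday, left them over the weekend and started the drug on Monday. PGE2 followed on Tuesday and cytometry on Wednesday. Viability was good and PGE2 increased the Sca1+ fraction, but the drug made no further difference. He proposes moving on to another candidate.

The weekend wait makes that decision premature. In mouse small intestinal organoids, the revival regulator YAP switches on by itself for about three days after plating and then subsides. A drug that keeps YAP active without being able to start it can boost PGE2 when given on Day 1 and do nothing when given on Day 3. PGE2 acts at both ages, so his control would look healthy even if he had missed the opportunity.

This behavior rests on one compound at a high concentration, and colon cultures may keep different time. He should therefore stain untreated colon organoids for nuclear YAP every day through Day 4, and then start the drug before that signal drops.

A reasonable design is 24 hours of drug or vehicle, followed by 24 hours of the same treatment with or without PGE2. He should run it from both an early and a late start, each with controls of its own age. Enhancement means that the drug reproducibly adds more Sca1+ percentage points with PGE2 than without it. His present negative applies only to Day 3 addition.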